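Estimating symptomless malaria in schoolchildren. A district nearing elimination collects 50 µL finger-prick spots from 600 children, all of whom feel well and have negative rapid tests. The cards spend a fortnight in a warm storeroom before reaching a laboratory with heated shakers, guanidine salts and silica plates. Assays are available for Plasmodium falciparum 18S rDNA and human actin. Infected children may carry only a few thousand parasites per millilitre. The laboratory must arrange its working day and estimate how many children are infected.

The day should be arranged so that lysis lasts one hour and purification follows at once. A spot at 2,000 parasites/mL holds only about a hundred parasites, and leaving it overnight to release more DNA seems sensible. At 65 °C in guanidine thiocyanate, however, this can turn a clear parasite signal into none. Human DNA recovery improves over the same period, so the child appears to have a well-extracted, negative sample.

The buffer consists of 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5. Measure the alcohol carefully, as a moderate shortfall can lose most of the parasite signal with little effect on actin. Guanidine hydrochloride is not a substitute.

1. Take only as many cards as can be completed that day, and keep the rest dry.
2. Add one control spot at about 2,000 parasites/mL and one blank to each plate.
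3. Shake in buffer for one hour at 65 °C.
4. Bind to silica, wash and elute without a pause.
5. Amplify both targets. The control should give roughly Ct 29–30 for 18S and 27–28 for actin, although each laboratory must set its own reference values. Reverse transcription brings 18S about six cycles earlier, because RNA is also recovered.
6. Accept negatives only from plates whose parasite control passed and whose blank was clean. Prevalence is the number of positive children divided by the number with valid results.

Before altering any step, run the old and new versions on at least three weak spots each, in duplicate reactions. Estimate relative yield as 2^(old 18S Ct − new 18S Ct), which assumes efficient amplification. The procedure derives from one laboratory's cultured material, so it also needs checking on local cards known to be weakly positive.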